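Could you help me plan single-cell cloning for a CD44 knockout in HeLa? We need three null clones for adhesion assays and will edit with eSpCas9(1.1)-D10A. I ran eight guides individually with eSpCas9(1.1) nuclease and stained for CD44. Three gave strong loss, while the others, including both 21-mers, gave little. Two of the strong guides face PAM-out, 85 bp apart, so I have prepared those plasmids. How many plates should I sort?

Compare guide pairs directly with your nickase before booking the sort, and put the five weak guides back in. Plate numbers depend on the pair's knockout rate, which your stains cannot supply. Nuclease cutting requires HNH and RuvC, whereas D10A uses only HNH. Perhaps for that reason, a poor cutter, even a 21-mer, can belong to the best pair, although rescue is not assured.

Transfect every opposite-strand, PAM-out pair within roughly 100 bp in three independent replicates. Include non-targeting and single-guide nickase controls at equal total DNA. Measure transfection around day 3 and CD44 loss around day 10, then calculate (negative fraction − background) / transfected fraction. Repeat the leaders and sequence across both nicks.

Size the sort from the winner: wells = clones wanted / (cloning efficiency × null fraction). Use the actual null fraction in the population you will sort, rather than the normalized score. If half the wells grow and a fifth of cells are null, three clones take 30 wells on average, so one 96-well plate leaves a margin.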